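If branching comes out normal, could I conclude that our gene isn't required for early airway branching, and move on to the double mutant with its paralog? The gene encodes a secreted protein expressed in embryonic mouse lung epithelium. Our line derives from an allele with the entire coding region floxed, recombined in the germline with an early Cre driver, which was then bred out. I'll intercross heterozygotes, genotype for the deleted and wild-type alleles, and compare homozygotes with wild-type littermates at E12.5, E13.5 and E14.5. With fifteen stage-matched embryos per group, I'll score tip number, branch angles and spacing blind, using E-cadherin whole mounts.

The protein starts from a coding region that is entirely missing in the homozygotes, so I see no route to a truncated product, an alternative start or a splice around the lesion. Recombination happened in the germline and the allele is now inherited, which removes the worry that a few unrecombined epithelial cells could secrete enough to supply their neighbors. No other tissue in the embryo can make it either. With Cre bred out, neither Cre toxicity nor continuing recombination complicates the comparison, and genotyping for both alleles separates homozygotes from heterozygotes.

Could the protein arrive from outside? Anything deposited in the egg would have been degraded or enormously diluted before the lung buds appear. Littermates have their own membranes and circulations. The heterozygous mother does make the protein, and transfer across the placenta or yolk sac is possible in principle. But it would have to circulate in her, cross intact and reach the lung at a concentration that replaces local epithelial secretion. Nothing described suggests that, and the remote possibility doesn't justify breeding from null mothers.

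Next I follow the protein's effect into the measurements. E12.5 to E14.5 covers several rounds of branching, so an earlier defect should leave a trace, and three ages give a transient delay a fair chance of appearing. Stage matching keeps general developmental variation from swamping tip counts, while angles and spacing can reveal altered patterning even when counts agree. E-cadherin outlines the relevant epithelium, and scoring is blind. Fifteen embryos per group should reveal a substantial defect, with the confidence intervals showing how small an effect could remain.

Finally, the paralog might occupy the missing protein's place. That would still leave this gene individually dispensable, and it is exactly the possibility the double mutant tests.

I would run the cross as planned. If branching is normal, conclude that the gene is not required for early airway branching through E14.5 on this background, and move on to the double mutant.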